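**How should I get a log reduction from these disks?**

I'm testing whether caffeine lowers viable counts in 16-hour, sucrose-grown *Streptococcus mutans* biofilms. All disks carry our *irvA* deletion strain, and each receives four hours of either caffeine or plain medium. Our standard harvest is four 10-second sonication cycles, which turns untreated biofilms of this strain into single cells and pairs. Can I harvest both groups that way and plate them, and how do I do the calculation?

Yes, use your standard harvest for both groups.

A routine established on untreated disks becomes a problem when the treatment makes the biofilm more cohesive. Caffeine can do this to wild-type *S. mutans* in four hours, apparently by inducing the lectin GbpC, which links cells to matrix glucans. The leftover aggregates would each give one colony and make killing look greater than it is. With wild type, you would therefore set the sonication time using the hardest treated sample.

That response to caffeine runs through *irvA*, which your strain lacks. Biofilms without it disperse normally after caffeine, so you have no reason to develop a longer routine.

1. Rinse each disk gently to remove loose cells and residual caffeine.
2. Transfer it to a fixed volume of cold buffered saline, the same volume for which your harvest was established.
3. Run your four cycles with the tubes chilled, alternating between treated and control samples. Take your customary look at a wet mount.
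4. Make tenfold dilutions, plate a known volume of each, and incubate all plates together.
5. Choose plates with roughly 30 to 300 colonies. Calculate CFU per disk as colonies × dilution factor × suspension volume ÷ plated volume, with both volumes in the same units.
6. Calculate the log reduction as the mean log10 CFU of control disks minus the mean log10 CFU of caffeine disks. A value of 1 means tenfold fewer recoverable cells.
7. Repeat with independent cultures, and report the mean reduction with a confidence interval based on those repeats.

You can read the result in the ordinary way, as a difference in culturable cells remaining on the disk. As in any endpoint assay, that can reflect slower growth or detachment as well as death.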